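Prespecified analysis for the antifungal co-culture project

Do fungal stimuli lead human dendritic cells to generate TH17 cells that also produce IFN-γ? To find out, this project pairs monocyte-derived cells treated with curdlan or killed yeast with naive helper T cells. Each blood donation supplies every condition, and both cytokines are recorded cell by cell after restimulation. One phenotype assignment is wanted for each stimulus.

Every assignment will specify how long dendritic cells were primed. A single early start could invert the answer, since TGF-β, which limits IFN-γ, becomes active only many hours after dectin-1 stimulation.

For each donation, we will tabulate IL-17+ frequency and the percentage of those cells expressing IFN-γ. Two paired contrasts will follow. The first sets 3 h against 48 h priming. The second sets short-primed co-cultures with and without 20 ng/ml active TGF-β1 against each other. Co-production that largely disappears in both contrasts will be read as a consequence of adding T cells early.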